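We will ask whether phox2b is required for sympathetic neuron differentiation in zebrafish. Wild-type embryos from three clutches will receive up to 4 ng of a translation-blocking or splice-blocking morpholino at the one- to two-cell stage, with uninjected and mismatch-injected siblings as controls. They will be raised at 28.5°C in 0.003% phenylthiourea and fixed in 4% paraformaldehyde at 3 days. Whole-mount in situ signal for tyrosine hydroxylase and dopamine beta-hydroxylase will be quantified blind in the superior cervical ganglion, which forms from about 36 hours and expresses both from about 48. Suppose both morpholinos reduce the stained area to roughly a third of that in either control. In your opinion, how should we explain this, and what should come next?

Two morpholinos acting by different mechanisms are unlikely to share an off-target effect, and the loss of both th and dbh fits the known role of Phox2b in noradrenergic development. Phenylthiourea is present in every group, so it cannot readily account for the difference.

Could the morphants simply be developing slowly? By 3 days the ganglion has expressed both markers for about a day. Shrinking the stained area by two thirds would probably take a substantial lag with both morpholinos, which should be evident from ordinary staging features. Nothing described suggests that.

Stained area does not distinguish missing cells from cells that remain undifferentiated, and the residual signal could reflect incomplete knockdown.

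The best explanation is that phox2b is required for normal noradrenergic differentiation in this ganglion. Next, verify the knockdown and confirm the phenotype by rescue or in a mutant. Then examine sox10, ascl1a and hand2, with cell counts and a cell death stain, to learn whether precursors fail to arrive, stall or die.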